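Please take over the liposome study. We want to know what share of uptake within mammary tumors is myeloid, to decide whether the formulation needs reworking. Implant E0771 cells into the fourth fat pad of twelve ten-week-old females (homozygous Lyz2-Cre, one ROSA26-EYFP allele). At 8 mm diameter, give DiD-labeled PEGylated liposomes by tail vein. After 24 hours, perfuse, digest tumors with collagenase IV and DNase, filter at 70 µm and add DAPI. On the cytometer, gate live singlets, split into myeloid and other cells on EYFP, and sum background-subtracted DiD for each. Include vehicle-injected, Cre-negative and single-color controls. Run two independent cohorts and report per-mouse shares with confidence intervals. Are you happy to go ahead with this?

The result depends on EYFP dividing the cells into myeloid and everything else, so I start with what that label actually records. It marks cells that have expressed enough Lyz2-driven Cre to recombine the reporter. That usually covers most macrophages and neutrophils, but monocytes less completely and many dendritic cells poorly. ROSA26-EYFP is also fairly dim against macrophage autofluorescence. The negative gate will therefore contain myeloid cells alongside tumor cells, stroma and lymphocytes.

That error is unlikely to balance out, because each missed phagocyte takes its DiD out of the myeloid total and adds it to the other one. As a rough illustration, if myeloid cells held 80% of the signal and labeled cells accounted for 70% of that, I would report 56%. This could make the formulation look acceptable when it needs reworking. Cre-negative and single-color controls establish background and spillover, but cannot reveal how many myeloid cells remain unlabeled, and a second cohort would repeat the bias.

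Homozygous Lyz2-Cre also removes lysozyme M, but I see no strong reason for that to alter liposome uptake greatly, and two copies do not guarantee complete labeling. Perfusion limits contamination from blood, while vehicle controls allow each population's autofluorescence to be subtracted. Dye transfer and unequal recovery after digestion remain possible, so the result describes DiD associated with recovered live cells. That is still useful for this decision if the cells are classified correctly.

I would go ahead with one change: add an antibody stain for CD45, CD11b and CD11c, using fluorophores compatible with DiD, and define myeloid cells from those markers regardless of EYFP. The same samples will then show how much uptake the reporter misses. I am fairly sure that EYFP alone risks understating the myeloid share, though I cannot predict by how much.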